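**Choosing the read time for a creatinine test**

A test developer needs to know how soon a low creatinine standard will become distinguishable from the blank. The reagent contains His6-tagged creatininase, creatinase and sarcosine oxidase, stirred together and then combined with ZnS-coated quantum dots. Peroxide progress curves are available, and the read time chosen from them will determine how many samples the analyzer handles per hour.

These curves come from clusters that form as multimeric enzymes bridge dots, probably acquiring their neighbors as they bind. Premixing can therefore lengthen the read time unnecessarily. Flux tends to be highest with pathway-order addition, intermediate with premixing, and lowest in reverse.

Before fixing the time, add creatininase, creatinase and oxidase to the dots successively, 10 minutes apart. Supplying a third of the dots 10 minutes before each enzyme can help further. Since reports conflict, compare both with premixed reagent in matched, unshaken triplicates, and take the read time from the fastest.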